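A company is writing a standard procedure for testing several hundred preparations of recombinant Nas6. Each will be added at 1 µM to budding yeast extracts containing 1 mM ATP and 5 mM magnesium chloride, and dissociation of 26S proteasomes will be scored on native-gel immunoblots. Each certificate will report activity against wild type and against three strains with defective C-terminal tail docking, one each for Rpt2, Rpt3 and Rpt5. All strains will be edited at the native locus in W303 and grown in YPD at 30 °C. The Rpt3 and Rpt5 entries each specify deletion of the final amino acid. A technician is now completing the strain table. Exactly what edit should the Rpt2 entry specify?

Rpt2, Rpt3 and Rpt5 all end in a hydrophobic-tyrosine-X motif that docks in a pocket of the core particle's alpha ring, which makes copying the one-residue deletion tempting. However, an Rpt2 strain showing little Nas6-dependent dissociation could reflect inactive Nas6, a real indifference to that contact, or a tail that still docks. The certificate is meaningful only if the last is excluded.

Inactive protein would be exposed by the other two mutants. Nucleotide conditions affect proteasome stability, but ATP and magnesium are the same in every extract, and the shared background and native-locus editing remove most expression differences. None of these controls establishes that the Rpt2 tail has been disabled.

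That depends on what the deletion leaves. Yeast Rpt3 ends in Phe-Tyr-Lys, Rpt5 in Phe-Tyr-Ala and Rpt2 in Leu-Tyr-Leu. Removing one residue displaces the terminal carboxylate from its position against the pocket lysine, but preserves the hydrophobic residue and tyrosine. The pockets differ, so an edit sufficient for two tails need not be sufficient for the third. Rpt2 could retain useful binding through its remaining Leu-Tyr, leaving several hundred certificates with a nearly wild-type strain labelled as defective.

Removing the whole motif eliminates those contacts for the same construction effort. The cost could be more basal dissociation or altered gate opening, but the ATPase domain and the other five tails remain intact. Immunoblot scoring also does not depend on gate opening, as a peptidase overlay would.

The Rpt2 entry should specify deletion of the final three residues, Leu-Tyr-Leu, by placing a stop codon directly after the preceding glycine at the native locus, with no C-terminal tag. This is very likely to disable docking. Residual docking after a single-residue deletion remains a suspected risk, and the larger deletion avoids depending on it.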